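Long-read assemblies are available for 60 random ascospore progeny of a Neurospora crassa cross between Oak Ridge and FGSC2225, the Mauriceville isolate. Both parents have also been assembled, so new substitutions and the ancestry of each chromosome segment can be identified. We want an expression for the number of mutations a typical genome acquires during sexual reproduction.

Repeat-induced point mutation (RIP) precedes nuclear fusion, so each parental genome gains its own count, P for Oak Ridge and M for Mauriceville. Spores inherit half of each on average, giving a mean of (P + M)/2.

Mauriceville is largely RIP-deficient and, on limited evidence, is not rescued by its partner. With M near five and P above a hundred, the mean approximates P/2.

Therefore P = 2C/60, where C is the detection-corrected total on Oak Ridge segments. Calculate M likewise and report it separately. Only genomes showing clustered C-to-T or G-to-A changes in repeats belong in a typical rate.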